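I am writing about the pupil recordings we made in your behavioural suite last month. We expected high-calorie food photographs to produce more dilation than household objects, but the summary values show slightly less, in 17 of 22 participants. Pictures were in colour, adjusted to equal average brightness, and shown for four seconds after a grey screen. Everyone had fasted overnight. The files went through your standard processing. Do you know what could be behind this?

My best bet is that the food pictures provoke a stronger visual constriction, which masks any dilation from appetite. Equal average brightness leaves colour, contrast and local brightness unmatched, and all three affect the pupil. Food photographs are often more saturated and textured, with a bright plate in the centre. If the matching used pixel values, even the mean screen luminance may differ. With 17 of 22 people agreeing, noise is an unlikely explanation.

The quickest check is to plot both conditions over time, before and after baseline correction. A gap that opens during the initial constriction, at about 0.3 to 1.5 seconds, points to the images' physical features, though content may also contribute this early. If food then catches up or overtakes, your summary may be hiding the expected dilation. Measure the displayed pictures with a photometer, then model responses from two to four seconds with luminance, saturation and contrast as covariates, and random effects for participant and picture. Report this as exploratory, alongside means for the first two seconds and the whole presentation, since a late window suits sustained arousal but misses brief early differences.

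The next candidate is gaze. People may dwell on brighter regions of the food, and looking away from the centre also distorts measured pupil size. Compare fixation maps, and add gaze position and luminance at fixation to the model.

Processing comes third. I can't confirm from your description which settings were applied, so get the sample-level files along with the baseline window, summary window and rejection counts by condition. A gap before picture onset suggests carryover or, if categories were blocked, sustained arousal that baseline correction removed. Rerun with subtraction of the last 200 to 500 ms of grey, and compare the baselines themselves.

If the difference survives these checks, it may be real, especially if it emerges late. Food is often only mildly arousing, and objects that are harder to identify can produce more dilation.

Should reanalysis leave it unresolved, repeat with central fixation, randomised order, at least four seconds of grey and a colour-preserving scrambled version of every picture. Comparing each picture with its own scramble, alongside hunger and craving ratings, will help isolate the effect of content.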